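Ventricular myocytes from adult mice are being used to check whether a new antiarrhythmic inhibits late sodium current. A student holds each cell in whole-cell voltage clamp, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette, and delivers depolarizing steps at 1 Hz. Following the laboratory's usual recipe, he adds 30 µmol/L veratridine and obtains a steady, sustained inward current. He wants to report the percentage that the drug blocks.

**1. When would this much veratridine spoil an experiment?**

It would do so in intact, paced myocytes. There, a few modified channels prolong depolarization and add sodium with each beat, which promotes calcium loading through sodium/calcium exchange. Around 20 nmol/L can provoke unpaced transients, and micromolar doses risk irreversible overload.

**2. Does the student need to reduce his dose?**

He does not, because his cells are under whole-cell voltage clamp. Although the steps come at 1 Hz, the amplifier sets their duration, while the pipette dialyzes sodium and buffers calcium. The amplification is absent. His signal depends directly on how many channels are modified, so the usual micromolar dose is appropriate.

**3. How should he obtain the percentage block?**

He should record in veratridine, add the drug, wash the drug out to check recovery, and finish with enough tetrodotoxin to block the sodium current fully. After subtracting that final trace, he should measure late current over a fixed window and calculate 100 × [1 − (current with veratridine plus drug)/(current with veratridine alone)].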